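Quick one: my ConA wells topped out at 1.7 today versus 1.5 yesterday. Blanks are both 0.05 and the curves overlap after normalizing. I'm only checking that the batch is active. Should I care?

No, your batch is active. A change from 1.5 to 1.7 is about 13%, which is ordinary between-day variation for a plate assay, and a slightly warmer room or a little extra development time would account for it. The blanks are low and unchanged, and the overlapping normalized curves show that the half-maximal concentration hasn't moved. That is the more useful measure, since a real loss of activity would usually shift the curve toward higher ConA concentrations.

There is no need to repeat anything. Record it as a pass, note the half-maximal concentration for comparison with future batches, and go ahead and use it.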